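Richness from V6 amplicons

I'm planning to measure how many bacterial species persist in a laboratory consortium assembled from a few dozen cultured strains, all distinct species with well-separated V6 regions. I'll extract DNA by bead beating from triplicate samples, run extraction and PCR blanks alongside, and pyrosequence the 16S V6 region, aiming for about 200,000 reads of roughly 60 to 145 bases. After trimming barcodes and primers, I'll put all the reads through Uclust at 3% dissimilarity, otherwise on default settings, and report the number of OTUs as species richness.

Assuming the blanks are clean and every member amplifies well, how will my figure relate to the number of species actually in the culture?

With 200,000 reads spread over a few dozen species, each contributes roughly 5,000 reads on average. Detection of real members saturates early, since even one at 0.01% should yield about 20 reads. Well-separated V6 regions also make merging unlikely. The question is what the remaining sequencing adds.

A 3% radius allows only one difference in a 60-base read, three in 100 bases and four in 145. At a rough pyrosequencing error rate of 0.25–0.5% per base, largely homopolymer insertions and deletions, about 1–4% of 60-base reads carry two or more errors. Longer reads escape their clusters less often, but errors concentrate in poor reads, which raises the proportion. If only 0.5% of all reads fall outside the radius, that is 1,000 stray reads against a few dozen species. Many will differ from each other and found separate OTUs. Greedy clustering can add further splits when an erroneous read becomes a seed before its correct parent.

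PCR chimeras add to this, because a hybrid of well-separated parents can lie more than 3% from both. Short amplicons limit their formation, but even 0.1% means 200 reads. Divergent rRNA copies within a strain could add a few more OTUs, a minor contribution by comparison. Clean blanks exclude none of these, and triplicates will reproduce the inflation.

The reported figure will therefore substantially overestimate richness, probably giving hundreds of OTUs and possibly over a thousand, mostly singletons and other rare clusters. It will keep rising with depth after every real species has been found. To measure persistence, quality-filter and denoise the reads, remove chimeras, and map them to the known strains' V6 sequences, counting species above a threshold calibrated on a defined mixture with some members omitted. Any de novo clustering should use abundance-sorted reads and be checked against that same mixture.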